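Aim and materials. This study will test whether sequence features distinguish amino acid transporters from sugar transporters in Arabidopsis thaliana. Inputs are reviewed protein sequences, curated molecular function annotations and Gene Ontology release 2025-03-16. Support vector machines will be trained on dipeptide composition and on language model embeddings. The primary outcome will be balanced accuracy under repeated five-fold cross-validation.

Both term hierarchies should be checked, and pruned where necessary, before any protein is labelled. We will read each contributing term's definition and exclude branches that do not entail translocation of the class substrate. These include GO:0004970, whose glutamate-activated channels carry inorganic ions but which this release nests within GO:0015171. Filtering by evidence would miss them because the fault lies in an is_a link.

Labels will then come from direct annotations to accepted terms. Exclusions will rest on biology and will stand whether or not accuracy improves.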